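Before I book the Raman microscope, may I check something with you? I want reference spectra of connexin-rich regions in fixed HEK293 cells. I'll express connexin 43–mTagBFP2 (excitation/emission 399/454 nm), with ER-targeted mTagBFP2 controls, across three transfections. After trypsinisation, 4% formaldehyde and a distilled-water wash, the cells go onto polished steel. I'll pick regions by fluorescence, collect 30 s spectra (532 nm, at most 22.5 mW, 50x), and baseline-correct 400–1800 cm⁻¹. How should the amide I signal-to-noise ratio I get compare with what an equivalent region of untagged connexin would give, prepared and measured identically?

If this comparison went wrong despite good controls, I would look for something caused by the tag itself, since both your constructs carry it.

The obvious candidate is fluorescence, because baseline correction removes its shape but leaves its shot noise. To halve your signal-to-noise ratio, the tag would have to roughly quadruple the noise variance. However, 532 nm lies far beyond its 399 nm absorption band, and amide I appears near 584 nm, well away from its emission peak. Any residual excitation should be minor beside the cellular background that untagged samples share. Just shutter the fluorescence illumination during acquisition.

The tag also contributes its own amide I signal, adding about 27 kDa to a 43 kDa protein. That would matter in purified connexin, but your focal volume contains plenty of other cellular protein, so I would expect a small increase, roughly a few percent to perhaps tens of percent in very dense accumulations. Its beta-barrel is worth remembering if you later interpret the band shape.

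You should get about the same amide I signal-to-noise ratio as from an equivalent untagged region, possibly slightly higher. The tag gives you no reason to delay booking.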